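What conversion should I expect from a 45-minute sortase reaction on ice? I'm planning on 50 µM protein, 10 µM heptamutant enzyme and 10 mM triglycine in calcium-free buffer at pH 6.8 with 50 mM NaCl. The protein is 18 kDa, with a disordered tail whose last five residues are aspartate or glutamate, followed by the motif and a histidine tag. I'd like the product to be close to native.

Leaving out calcium is fine, because the heptamutant doesn't require it.

What your estimate has to allow for is the sequence leading into the recognition site. Identical sites can react at very different speeds depending on their surroundings, even when none is buried. Yours comes straight after five acidic residues, which might make it harder for the motif's leucine to lodge in the enzyme. Add a short, cold incubation and much of the protein will probably remain unreacted. I can't give a percentage, but it could easily look like a bad batch of sortase.

Disorder doesn't excuse an acidic tail from needing a spacer: this kind of junction can remain unfinished after four hours even at room temperature. Add one glycine ahead of the motif, with the usual one behind it, and expect over 90% in four hours on the bench. A ten-residue glycine-serine spacer should finish within half an hour, but is less native. These times rest on little evidence, so make the single-glycine version and check its intact mass every 30 minutes before scaling up.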